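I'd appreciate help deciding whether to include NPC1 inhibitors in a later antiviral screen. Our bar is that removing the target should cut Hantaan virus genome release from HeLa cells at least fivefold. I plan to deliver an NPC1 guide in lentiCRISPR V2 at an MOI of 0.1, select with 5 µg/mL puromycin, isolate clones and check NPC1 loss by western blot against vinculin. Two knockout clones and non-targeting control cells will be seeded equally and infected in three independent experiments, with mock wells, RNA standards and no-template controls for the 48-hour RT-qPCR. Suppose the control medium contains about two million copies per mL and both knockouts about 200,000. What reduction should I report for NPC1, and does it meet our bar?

Two million divided by 200,000 is tenfold, so anything unrelated to NPC1 would have to inflate the difference more than twofold to put you below your bar.

The main asymmetry is that your knockouts have been through single-cell cloning and carry a guide that the controls lack. HeLa clones can differ in growth and susceptibility, and equal seeding doesn't guarantee equal cell numbers at 48 hours. A twofold quirk in one clone is plausible, but two independent clones landing on the same tenfold drop makes that an unlikely explanation. They could share an off-target cut, since they share a guide. However, it would have to disable a gene important to this virus in both clones, which is unlikely with a well-chosen guide. The low transduction MOI also means that most clones carry one insertion, at different sites. Re-expressing guide-resistant NPC1 would confirm the attribution, but the screening decision needn't wait for it.

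The other thing that doesn't cancel is leftover inoculum, which mock wells won't reveal. It adds roughly the same number of genomes to each well, making up a larger share of the knockout signal. If it contributed 100,000 copies per mL, the true comparison would be 1.9 million against 100,000, or nineteenfold. That error makes your estimate conservative. By contrast, proportional losses in extraction or reverse transcription should cancel, because the samples are in the same medium.

I would report an approximately tenfold (90%, or one log) reduction in extracellular Hantaan virus genome copies at 48 hours in both NPC1 knockout clones relative to the non-targeting control, giving each clone's interval across the three experiments. That meets your fivefold bar, so include the NPC1 inhibitors in the screen.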